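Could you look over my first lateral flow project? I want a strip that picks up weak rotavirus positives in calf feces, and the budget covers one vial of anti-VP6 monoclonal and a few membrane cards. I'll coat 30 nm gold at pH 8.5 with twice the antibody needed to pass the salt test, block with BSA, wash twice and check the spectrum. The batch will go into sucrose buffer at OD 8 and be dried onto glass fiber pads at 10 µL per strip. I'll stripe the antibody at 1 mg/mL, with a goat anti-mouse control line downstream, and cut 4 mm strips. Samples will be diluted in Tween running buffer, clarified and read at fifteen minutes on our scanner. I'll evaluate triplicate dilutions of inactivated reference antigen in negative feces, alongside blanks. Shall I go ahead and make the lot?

Most of this is a sensible first recipe. Using one monoclonal on both sides would fail for an antigen with a single epitope, but VP6 is a trimer, repeated many times on each particle, so a sandwich is possible. Surplus coating antibody could compete with the gold, though two careful washes should remove nearly all of it. A brief clarifying spin should leave most antigen in suspension, and your fecal blanks will reveal nonspecific sticking.

My concern is what happens to the antigen between the pad and the test line. Ten microlitres at OD 8 is roughly ten billion gold particles, each carrying many antibodies. In a weak positive, that is a huge excess, and it gets first access to the very epitope your test line needs. Small VP6 assemblies, and perhaps whole particles, could arrive with their sites occupied or shielded by gold and run straight into the wick. The control line would still look excellent, because it only recognizes mouse antibody. You would lose weak positives, and less conjugate might actually give a stronger line, though results differ between labs, and some strips improve with more.

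I can't be sure this will happen, since it depends on binding speed and how much of the VP6 is in intact particles. But your dilution series comes after all the conjugate has been dried at one loading, when you would have little antibody left to respond with.

Make the conjugate, but keep most of it liquid while you stripe one card. Dry a few pads with 10 µL at OD 1, 2, 4 and 8, and run each loading in duplicate with a blank and a weak antigen dilution in negative feces. If the test line holds or strengthens as the gold decreases, OD 8 is too much. Then make the lot at whichever loading best separates the weak positive from the blank while keeping a clear control line.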